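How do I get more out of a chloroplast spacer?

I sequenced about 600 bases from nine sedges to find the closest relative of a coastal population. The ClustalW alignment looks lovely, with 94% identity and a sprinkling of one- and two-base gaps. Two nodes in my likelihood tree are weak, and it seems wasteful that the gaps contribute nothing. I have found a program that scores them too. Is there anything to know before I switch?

For finding the closest relative, keep treating gaps as missing data.

A column-by-column indel model trusts that every base in a column is homologous, and permits at most one insertion there. ClustalW tends to squeeze nearby gaps together, pairing unrelated bases, which the model then explains with events that never happened. This matters even in a lovely alignment at 94% identity. A method that would recover the right tree noticeably more often from perfect columns can end up a few percent behind.

That margin is uncertain and rests on limited simulations, so test it if the nodes matter. Simulate families on known trees, remove the gaps, and realign with your settings, tuning until the realigned identity and gap content resemble yours. Run both treatments on the true and realigned versions. From the fractions of correct topologies, calculate 100 × (indel − missing) / max(indel, missing), bootstrap over trees, and follow the realigned result.

If you later want relative branch lengths, try the new program. With gaps this short, its advantage on a score that includes them can survive ClustalW.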